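To remove one type of immune cell from a monkey for months, researchers can supply a gene for an antibody against it. HIV antibodies delivered this way are often rejected within weeks, so a partly mouse antibody looks doomed. Limited evidence says it can persist. The HIV antibodies may simply be unusually provocative, having accumulated so many mutations.

The general difficulty is that a field's best-known examples set its expectations, and their quirks get passed along unnoticed.

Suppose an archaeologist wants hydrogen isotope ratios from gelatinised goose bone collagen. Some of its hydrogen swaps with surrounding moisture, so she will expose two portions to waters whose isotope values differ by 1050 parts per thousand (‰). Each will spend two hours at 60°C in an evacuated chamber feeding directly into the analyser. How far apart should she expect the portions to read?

She needs the share of hydrogen that swaps, and her field has its own best-known examples, which say 17–25%. Like the HIV antibodies, these have something particular in common. Most were measured offline, with samples moved to the analyser after treatment, possibly collecting moisture on the way. The mechanisms are unrelated, but again the precedent may promise too large an effect. Expecting about 180–260‰, she could spend days looking for a leak that isn't there.

With her directly coupled method, the share tends to be about 6%, roughly 5–10%, so she should anticipate around 60–65‰. No analogy supplies that figure, and halving the old range to allow for gentle heating still overshoots it. Nor do all laboratories agree. She should check each sample, dividing its separation by the gap between the waters for a close estimate, and judge the run by whether her standards repeat to about 2.5‰.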